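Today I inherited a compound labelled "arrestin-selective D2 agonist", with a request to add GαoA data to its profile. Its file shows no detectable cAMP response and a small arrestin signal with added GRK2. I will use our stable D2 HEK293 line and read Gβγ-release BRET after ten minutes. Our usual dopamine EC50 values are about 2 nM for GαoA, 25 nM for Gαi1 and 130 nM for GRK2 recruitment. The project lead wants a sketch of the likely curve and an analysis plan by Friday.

I should sketch a curve that rises to 95-100% of dopamine's maximum. The arrestin signal tells me that the compound activates D2 a little, and a little is probably enough. Dopamine's sixty-fivefold potency advantage at GαoA over GRK2 suggests that we have receptors to spare. If I started from the blank cAMP result and allowed a small increase, I could be wrong by most of the axis.

I will dose up to about 10 µM and let the top of the fit float. I expect this compound's EC50 to move less between readouts than dopamine's does. Other groups have had mixed results, so I need fresh dopamine and aripiprazole curves alongside it. If aripiprazole also reaches the top, I cannot read efficacy from height. If our expression has fallen, or I read earlier, partial responses may return, and I cannot assume that tissue will behave like these cells.

For efficacy I need Gαi1 or arrestin, where there is less amplification. I will use ten minutes throughout, because binding kinetics could otherwise look like selectivity, and fix the amount of GRK2, because it boosts arrestin recruitment.

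Does the label survive? To find out, I will fit each pathway globally with Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. A is concentration, τ is efficacy and KA is the functional dissociation constant. All agonists get the same system maximum Em and slope n.

Next I will take the compound's log(τ/KA), subtract dopamine's, and test whether the remainder differs significantly between arrestin and GαoA. I will repeat that comparison with Gαi1, since apparent bias can depend on the G protein. Wherever I detect no response, I will write "bias not quantifiable". A tall GαoA curve alone will not justify reversing the label.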